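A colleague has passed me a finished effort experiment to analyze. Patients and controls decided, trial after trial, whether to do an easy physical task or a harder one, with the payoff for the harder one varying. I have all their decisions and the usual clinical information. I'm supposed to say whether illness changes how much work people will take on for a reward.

I'll start by counting, in each group, the people who never chose anything but hard. They can be about threefold more prevalent among patients, creating apparent eagerness at small payoffs and disguising the others' deficit at large ones. I can't trust a mixed model to soak that up. Reports conflict, so I'll check our own rates with Fisher's exact test.

Then I'll report identical models with and without them, choosing the primary beforehand. Since dropping them itself lowers means, conflicting answers become two results: how many never adapt, and how those who adapt differ.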